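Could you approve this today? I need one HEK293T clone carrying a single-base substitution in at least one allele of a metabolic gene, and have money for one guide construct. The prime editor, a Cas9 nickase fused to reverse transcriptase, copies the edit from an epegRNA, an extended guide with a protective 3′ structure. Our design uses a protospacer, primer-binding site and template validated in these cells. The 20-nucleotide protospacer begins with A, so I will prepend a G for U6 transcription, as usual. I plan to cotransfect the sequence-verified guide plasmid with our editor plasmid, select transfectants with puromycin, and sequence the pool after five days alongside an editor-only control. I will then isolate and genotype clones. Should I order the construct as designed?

What you will finally record is the fraction of reads from a clone that carry your substitution. To get there, the guide must be transcribed, direct the nick and prime reverse transcription, and the edited cell must survive and grow.

The added G is your only departure from the validated design, so it deserves the closest look. Could it move the nick and put the primer-binding site out of register? Cas9 positions its nick relative to the PAM, while the G sits at the far end of the spacer. The nick, primer-binding site and template therefore keep their alignment. Could an unpaired G reduce activity? It can matter for some high-fidelity Cas9 variants, but as a matter of general knowledge, standard prime editors usually tolerate it well. It also helps U6 initiate transcription, and a modest loss of efficiency would only mean screening more clones.

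Could the reads show an edit that is absent from the genome? The guide plasmid does encode the substitution, but only within a short template, so ordinary genomic primers flanking the site will not amplify it. Your editor-only control will reveal background miscalls at that position, and genotyping the clones provides the final confirmation.

Could real editing fail to yield a clone? Puromycin enriches for transfectants without guaranteeing an edit, but cotransfected plasmids usually enter HEK293T cells together, and your day-five pool result will tell you roughly how many clones to pick. These cells often carry more than two copies of a locus, which would complicate a demand for complete editing, but you need only one allele. For the same reason, a growth penalty from altering a metabolic gene is a small risk, as unedited copies can remain. Poor repair outcomes or a misfolded extension are also unlikely, because this combination already works in these cells.

None of these possibilities gives me a reason to change the design or add to your checks, and I am confident that you have a good chance of recovering the clone. Yes, order the construct today as designed, with the prepended G.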